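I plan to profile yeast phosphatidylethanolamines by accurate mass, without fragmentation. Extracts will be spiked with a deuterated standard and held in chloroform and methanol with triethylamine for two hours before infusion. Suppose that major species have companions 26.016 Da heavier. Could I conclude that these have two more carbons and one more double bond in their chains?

Best answer: Not from that alone. Your molecules meet an additive before measurement, and an unintended reaction can give a convincing mass with the wrong structure. Similarly, a maleimide dye can attach to a protein's amines instead of its cysteine and still yield a plausible probe.

Your lipid's headgroup is a primary amine. If it reacts, you will overcount longer, less saturated chains.

In peptide work, even fresh or distilled triethylamine can supply acetaldehyde, which adds exactly that 26.016 Da to N-termini. For lipids, treat this as a suspicion. See whether your deuterated standard gains a companion too. Then compare no triethylamine, untreated triethylamine, and triethylamine pretreated with 7–9 mol% n-propylamine for 20 minutes at room temperature. Real chain variants should persist throughout, while adducts should require untreated reagent.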